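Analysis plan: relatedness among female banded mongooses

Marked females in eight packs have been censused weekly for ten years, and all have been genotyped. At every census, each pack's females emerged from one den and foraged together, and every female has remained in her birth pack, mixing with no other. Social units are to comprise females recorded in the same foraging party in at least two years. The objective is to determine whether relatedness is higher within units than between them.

Units will be built from the pooled record as proposed. We considered whether ten years of accumulated links might misrepresent who lives with whom. That happens when formerly distinct groups slowly unite, or when a nominal group contains lineages that often go separate ways, and it requires checking association and modularity for each year. The weekly censuses show intact packs with no mixing of females, so that additional analysis is unnecessary.

An analyst without access to the genotypes will link qualifying pairs and label each connected set as a unit. Females recorded in only one year will remain unassigned. We will then estimate relatedness for all pairs of assigned females and subtract the between-unit mean from the within-unit mean.

Unit labels will be randomly reassigned among females 9,999 times, preserving unit sizes. If k reassignments give a difference at least as large as the observed one, the one-sided P value will be (k+1)/10,000. We will report both means, this P value and the number of females in each unit.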